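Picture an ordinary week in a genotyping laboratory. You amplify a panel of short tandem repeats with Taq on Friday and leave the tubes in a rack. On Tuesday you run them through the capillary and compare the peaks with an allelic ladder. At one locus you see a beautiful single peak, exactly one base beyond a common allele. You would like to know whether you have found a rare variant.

That trace cannot tell you, because Taq did not stop on Friday. After adding its usual A, it can add a second untemplated base, and with some primers and mixes the longer product takes over completely. A refrigerator merely slows this down, while more enzyme or a longer final extension makes it worse.

So repeat the PCR and size some immediately. A real variant will still be there, whereas a storage artifact will fall back one base. Then make it a habit to freeze the rest at −20°C straight after cycling.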